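Dear colleague,

At a glance, a jasmonate-deficient plant that stays sterile after spraying seems to prove the spray inactive. Yet that reasoning would condemn JA-Ile, the plant's own active hormone. It can fail as a spray, possibly because so polar a compound doesn't penetrate the unopened buds.

Biochemists can be fooled too. A reagent directed at the cytoplasmic side of a transporter blocks only part of its binding, suggesting that the modified protein still works. In truth, much of the protein is untouched, as opening the membrane with more detergent reveals. In each case, a weak response may say more about the route than the destination.

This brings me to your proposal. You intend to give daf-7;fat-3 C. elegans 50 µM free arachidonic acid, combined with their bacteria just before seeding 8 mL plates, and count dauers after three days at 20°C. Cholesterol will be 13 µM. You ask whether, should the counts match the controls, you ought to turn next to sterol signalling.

Your lipid has a route to travel as well. It sits in the lawn as the hormone sits on the bud, with membranes between it and the cells that need it. Unchanged counts could send you off to sterols with the fatty acid hypothesis still untested.

I wouldn't borrow the biochemists' cure, since your larvae need their membranes intact. Try methyl arachidonate next, or better, include it from the start. At your dose and in your strain, it reduces dauers although the free acid doesn't appreciably do so. We presume that it enters more easily, but that hasn't been shown.

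Keep a 100 mM ethanol stock frozen under inert gas, and mix 4 µL into each plate's bacteria at the last moment, with equal ethanol for controls. That dose is calculated over the agar, as using the lawn's volume would leave you far short. If the ester disappoints too, measure 2-AG and anandamide, its products, in washed worms before changing subject.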